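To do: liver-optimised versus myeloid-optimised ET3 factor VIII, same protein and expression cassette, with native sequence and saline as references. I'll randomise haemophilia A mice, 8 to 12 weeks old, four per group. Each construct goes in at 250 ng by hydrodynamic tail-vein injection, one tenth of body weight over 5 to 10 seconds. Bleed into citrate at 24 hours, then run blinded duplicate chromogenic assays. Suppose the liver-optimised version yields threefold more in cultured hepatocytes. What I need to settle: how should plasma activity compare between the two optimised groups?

The chromogenic assay measures factor Xa generation, which depends on functional factor VIII in the plasma. Both constructs encode identical ET3, so specific activity and clearance should match. Haemophilia A mice contribute essentially no background, and saline controls cover effects of the injection. Without a codon advantage, the two groups would read alike. Assay saturation could hide a difference, but dilution onto the standard curve prevents that.

A single bleed could mistake faster onset for greater production. However, hydrodynamic delivery starts expression within hours, and the same cassette and protein should give similar time courses. Timing would have to differ greatly to create or erase a threefold gap, which is unlikely. Antibodies will not yet have developed, although this sample cannot establish durability.

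Delivery also varies between mice, which will blur the ratio with four per group. It should favour neither construct, and it targets mainly hepatocytes, the cell type in which the advantage was measured. The low dose also makes saturation of secretion unlikely.

The liver-optimised group should therefore show higher plasma activity at 24 hours, about threefold as a best estimate and roughly two- to fourfold in practice, with saline at background.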